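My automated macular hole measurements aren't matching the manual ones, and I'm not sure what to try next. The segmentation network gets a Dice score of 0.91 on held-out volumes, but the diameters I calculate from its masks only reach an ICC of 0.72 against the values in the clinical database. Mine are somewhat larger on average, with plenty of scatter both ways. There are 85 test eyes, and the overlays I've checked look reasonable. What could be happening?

Most likely your code and the clinicians aren't measuring the same thing. Clinicians usually record minimum linear diameter, the narrowest gap parallel to the RPE on the one B-scan they judge central. Searching the whole volume finds the widest slice more reliably, which would make your values larger, while variable slice choice and multiple graders in the clinic add scatter. If your code also searches across directions, that can widen the gap, because holes are often oval and horizontal B-scans can miss their widest axis. Check by restricting it to the clinic's scan direction, and report the widest meridian value separately.

The quickest test is to run your diameter code on the ground truth masks for the test eyes. If those diameters also disagree with the database, the network isn't the main problem. Then have a grader carefully remeasure 20 to 30 of the same volumes, masked to both values and recording the slice used.

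If the grader agrees with your code, the database is the weak reference. Check whether its entries mix minimum and basal diameters, mix horizontal and radial scans, or come from another visit, since holes enlarge over time. Regrade all 85 to a written protocol for your main validation, and report the database comparison as secondary.

If the grader agrees with the database, look at your geometry. To match a horizontal reading, take the narrowest gap within each B-scan, excluding the operculum and the tapering ends of the mask, then the largest of those gaps across slices. Use each scan's own lateral pixel spacing and undo any resizing. Drawing the computed caliper line on the ten worst cases will reveal far more than mask overlays do.

If the ground truth masks give good diameters and the predicted ones don't, the network is missing the neck. Dice is dominated by the bulk of the hole, so 0.91 can hide edge errors or merged cysts. Try higher resolution crops or a boundary loss, tuned on validation data, and fall back on predicting the two caliper endpoints directly.

Report Bland-Altman bias and limits alongside an absolute agreement ICC, because a narrow size range lowers ICC by itself. A second grader will show what agreement you can realistically aim for.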